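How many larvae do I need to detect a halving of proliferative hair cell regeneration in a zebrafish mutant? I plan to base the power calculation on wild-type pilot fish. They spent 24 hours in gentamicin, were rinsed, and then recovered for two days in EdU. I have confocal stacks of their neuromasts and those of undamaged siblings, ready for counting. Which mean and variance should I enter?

Redo the pilot first. EdU started after a day of gentamicin can miss the regenerative increase entirely, probably because precursors have already copied their DNA. You might have no signal to halve.

Give 500 µM EdU together with 200 µM gentamicin for 24 hours, then chase in plain medium for 48 hours. Confirm that damaged wild types have more labeled hair cells than siblings given EdU alone. Enter half that excess as your effect, with the variance between larvae. Evidence for the timing problem is only qualitative, so count your existing stacks as a check.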